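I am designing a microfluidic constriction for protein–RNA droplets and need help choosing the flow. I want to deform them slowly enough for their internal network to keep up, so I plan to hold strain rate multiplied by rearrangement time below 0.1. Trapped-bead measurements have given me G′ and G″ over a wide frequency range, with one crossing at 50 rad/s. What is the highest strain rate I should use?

Your moduli probably sum contributions from quick conformational changes and slower network rearrangement. Should the quick contribution's viscosity top about one quarter of the other's, your 20 ms crossover time would mainly reflect it, and the implied 5 s⁻¹ limit could be tenfold too generous.

First fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] jointly, with two nonnegative viscosity–time pairs (ηᵢ, τᵢ). Take the larger time, τ₁, confirm that your sweep covers 1/τ₁, and keep the strain rate under 0.1/τ₁.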